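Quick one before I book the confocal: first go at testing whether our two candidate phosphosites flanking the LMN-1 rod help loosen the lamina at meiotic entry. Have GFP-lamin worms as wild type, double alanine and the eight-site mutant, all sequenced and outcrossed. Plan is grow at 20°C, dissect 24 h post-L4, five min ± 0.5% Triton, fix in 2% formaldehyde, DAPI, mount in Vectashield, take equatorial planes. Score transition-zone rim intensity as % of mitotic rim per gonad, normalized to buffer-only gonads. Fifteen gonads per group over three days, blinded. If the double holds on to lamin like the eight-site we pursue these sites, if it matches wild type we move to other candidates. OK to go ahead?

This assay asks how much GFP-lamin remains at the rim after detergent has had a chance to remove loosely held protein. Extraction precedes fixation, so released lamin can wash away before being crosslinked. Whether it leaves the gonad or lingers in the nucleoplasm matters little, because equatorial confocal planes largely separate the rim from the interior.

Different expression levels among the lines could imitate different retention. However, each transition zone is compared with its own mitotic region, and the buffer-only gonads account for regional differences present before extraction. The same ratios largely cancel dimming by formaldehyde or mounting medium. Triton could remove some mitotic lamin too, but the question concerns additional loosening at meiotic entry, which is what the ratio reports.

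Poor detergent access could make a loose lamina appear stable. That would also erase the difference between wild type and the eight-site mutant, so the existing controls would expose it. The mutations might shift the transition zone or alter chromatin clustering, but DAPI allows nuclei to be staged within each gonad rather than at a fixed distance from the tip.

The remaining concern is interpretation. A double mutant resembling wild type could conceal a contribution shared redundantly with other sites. Since that outcome would send the project elsewhere, the untested assumption is that a partly impaired lamina gives partly increased retention. The eight-site control cannot establish this. Detergent might remove lamin equally well once some modest level of phosphorylation is reached, and the double mutant keeps six of those sites.

Logic alone goes no further. What has been found experimentally is that a two-site mutant can extract normally yet lack most of the usual movement of lamin from rim to nucleoplasm at meiotic entry. The evidence is limited, but the defect is visible in unextracted nuclei, which this plan uses only for normalization.

Book the confocal, but make the rim-to-interior ratio in the fifteen buffer-only gonads per genotype a main readout. Use exposures that capture the dim interior, subtract background, and express each gonad's transition-zone ratio relative to its mitotic ratio. If the double shows a weaker drop than wild type, pursue the sites whatever Triton shows. Only when both readouts look normal should the pair be recorded as having no detectable effect.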